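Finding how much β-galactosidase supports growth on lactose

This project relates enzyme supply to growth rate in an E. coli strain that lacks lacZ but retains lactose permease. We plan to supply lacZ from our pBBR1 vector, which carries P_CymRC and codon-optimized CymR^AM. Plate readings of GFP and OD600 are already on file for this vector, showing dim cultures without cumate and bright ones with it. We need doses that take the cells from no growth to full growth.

Fix the repressor before choosing doses. To locate a growth threshold, you must be able to supply less enzyme than the cells need. CymR^AM carries S110G and A171V, which raise basal expression and compress the graded range on pBBR1, even in E. coli. Uninduced cells could therefore already be above the threshold.

1. Restore both Ser110 and Ala171, retaining P_CymRC and the rest of the codon-optimized cassette. This step matters most. Either substitution alone adds leak, and the double revertant, called CymR^GV, is tighter than both the evolved and canonical circuits.

2. Compare GFP versions of all three on the same backbone in your strain. The evidence covers only one backbone in two species, and copy number or repressor abundance may alter the order. If it does differ, swap the residues in both directions to separate protein effects from promoter and codon effects.

3. Recalibrate, because the curve on file belongs to a more sensitive repressor. Use solvent alone and a few micromolar to about 200 µM cumate, extending upward until output levels off. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess the floor, ceiling and graded range separately, since the growth experiment needs all three.

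4. Insert lacZ and examine uninduced cells by western blot. Then compare their β-galactosidase activity with that of a lacZ-free control. Enzyme can make product at levels that GFP and blots miss, even with the corrected plasmid. If residual activity supports growth, try single-copy integration and retest.

5. Grow empty-circuit and circuit-free backbone strains, each with and without cumate, on a carbon source they can use. The repressor itself can shift the proteome in Burkholderia, so check for effects in your host before attributing growth differences to LacZ.

6. Measure growth on lactose across the new dose range and plot it against measured enzyme activity, which accounts for any remaining leak.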